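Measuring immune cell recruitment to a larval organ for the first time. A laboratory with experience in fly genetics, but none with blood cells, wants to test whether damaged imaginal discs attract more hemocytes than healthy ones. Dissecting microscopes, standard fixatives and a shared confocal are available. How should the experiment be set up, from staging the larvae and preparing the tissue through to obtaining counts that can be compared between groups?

I would count fluorescent hemocytes on fixed wing discs. Try rn-GAL4 with tub-GAL80ts and UAS-eiger to damage the pouch, plus the GAL4-independent reporter HmlΔ-DsRed, ideally nuclear. Controls lack UAS-eiger but get identical temperature shifts.

- Collect eggs for four hours and rear about 50 larvae per vial at 18°C. On day seven, shift to 30°C for 24 to 40 hours. Damage delays development, so record stage as well as age.
- Select fluorescent larvae, invert them in PBS and fix for 30 minutes in 4% formaldehyde, leaving discs on the carcass.
- Start with three or four gently rotating 10-minute washes in PBS with 0.1% Tween-20. Too little washing leaves a variable background of loose hemocytes, while rough washing strips recruited ones too.
- Stain with DAPI, then mount with spacers to avoid squashing. Confirm damage with anti-cleaved Dcp-1 on separate discs, since antibodies add washes.
- Image both surfaces with identical settings, using a 20x or 40x objective and 1 to 2 µm steps. Most hemocytes sit basally.
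- Count blind, scoring reporter-positive cells touching the disc and using nuclei to resolve clumps. Report wash-resistant counts per disc and per area, with your wash protocol.

Aim for 15 to 20 larvae per group across three independent crosses, using one disc each. Compare groups with a negative binomial model that includes batch.

Pilot first, because healthy wing discs carry few hemocytes. Eye discs normally carry more, making a useful positive control for detection. Washing may not help in every lab or damage model, so compare both groups after zero to five washes, then standardize where control counts become low and consistent. If crossing in the reporter is slow, use anti-NimC1, although some stocks lack the epitope. Bleed some siblings too, to distinguish recruitment from a general rise in hemocytes.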